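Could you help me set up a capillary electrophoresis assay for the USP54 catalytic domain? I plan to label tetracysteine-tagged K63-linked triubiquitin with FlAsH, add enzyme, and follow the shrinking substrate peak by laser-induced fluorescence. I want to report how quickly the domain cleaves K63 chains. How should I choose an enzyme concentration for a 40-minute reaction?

Normally you would add enzyme until the peak shrinks conveniently, but that would conceal an artifact: FlAsH labeling slows this domain's cleavage of these chains, so activity reads low. If the bound dye is what interferes, further cleanup won't help.

First follow labeled, tag-only and native chains on a Coomassie gel over time, each at 3 µM with 300 nM enzyme in one buffer. Should the labeled chains lag, prepare purified chains carrying TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin, and compare again. Take to the capillary a substrate that keeps pace with native chains.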